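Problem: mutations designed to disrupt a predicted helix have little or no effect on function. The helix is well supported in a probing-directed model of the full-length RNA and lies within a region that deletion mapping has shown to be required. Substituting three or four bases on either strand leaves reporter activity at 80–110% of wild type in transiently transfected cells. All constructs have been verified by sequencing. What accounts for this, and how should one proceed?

Most likely, the substitutions leave enough structure to function, or the assay hides the defect. In rough order of likelihood:

1. The helix survives. Long stems can tolerate several mismatches or shift register. Refold the mutant sequences without wild-type probing restraints, then redesign them to break at least half the pairs, targeting central GC pairs.
2. The reporter is saturated. Overexpression can make a cellular factor limiting and mask partial defects. Titrate plasmid down 10- to 100-fold with carrier DNA, read out earlier, or use a single-copy integrant.
3. The required feature is something else in the region. A loop, an unpaired motif or simply spacing could explain the deletion result. Test loop substitutions and a neutral replacement of equal length.
4. The helix is redundant. Combine its disruption with mutations in neighboring elements, or retest it in the smallest active fragment.

Start with the plasmid titration, comparing wild type, the existing mutants and the deletion, since this needs no cloning. In parallel, probe the mutants in cells by targeted DMS-MaPseq or SHAPE-MaP. If the unmutated partner strand stays protected, it is probably still paired and stronger mutations are needed. If it becomes reactive and activity remains normal at low expression, move to scanning the region with 10 nt block substitutions. If a loop or reactive stretch proves essential, check for a distant partner by refolding the full RNA without probing restraints or a distance limit, since restraints can hide pairings that form only transiently.

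Once a disruption impairs function, confirm that pairing is responsible by compensatory rescue.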